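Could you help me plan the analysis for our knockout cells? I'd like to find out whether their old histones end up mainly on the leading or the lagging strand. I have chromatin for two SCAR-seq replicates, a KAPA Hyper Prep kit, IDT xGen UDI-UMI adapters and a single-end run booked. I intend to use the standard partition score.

That setup appears to read the nascent strand's complement, which would silently swap leading and lagging in both replicates. Take H4K20me2 from MCM2-2A mouse embryonic stem cells through the identical workflow, without sign correction. Its known leading-strand bias should make (F − R)/(F + R), from forward and reverse mapped reads, negative left of initiation zones and positive to the right. If it is mirrored, first try multiplying control and knockout scores by −1, once only. Name your knockout's strand when the control reads as leading.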